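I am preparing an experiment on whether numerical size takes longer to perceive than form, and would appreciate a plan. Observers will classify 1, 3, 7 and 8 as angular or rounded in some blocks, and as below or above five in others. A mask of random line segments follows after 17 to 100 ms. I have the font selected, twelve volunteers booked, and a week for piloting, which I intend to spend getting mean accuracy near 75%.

Spend that week making the four digits equally detectable. Line segments may hide 1 and 7 best, letting observers answer "angular" to any apparently empty display. Those digits lie on opposite sides of five, so only form benefits, even with mean accuracy at 75%.

Ask simply "digit or blank?", with equal numbers of each, varying mask position and mixing intervals from chance to ceiling. Estimate d′ = z(hit rate) − z(false-alarm rate) separately by observer, digit and interval, using common blanks and bootstrap confidence limits.

Where performance is intermediate, raise the contrast or stroke width of weak digits, and measure again. With angular and rounded digits seen with probabilities a and b, and "angular" guessed on a proportion c of unseen trials, the leftover bonus is (c − 0.5)(b − a)/2. Continue until it is small beside your predicted effect.

Freeze each digit's settings for both tasks, and pick shared intervals avoiding floor and ceiling. Matching is still only a proposal, so monitor detection and each digit's errors throughout. It also cannot equate the features that the two tasks require.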